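Anyone who purifies proteins would assume that a T7 expression plasmid is silent in bacteria lacking T7 polymerase. Yet a high-copy one can make more protein than the native gene does, and even respond to inducer, possibly through the host's polymerase. Removing the recognised route need not remove the output, especially when something multiplies the trickle.

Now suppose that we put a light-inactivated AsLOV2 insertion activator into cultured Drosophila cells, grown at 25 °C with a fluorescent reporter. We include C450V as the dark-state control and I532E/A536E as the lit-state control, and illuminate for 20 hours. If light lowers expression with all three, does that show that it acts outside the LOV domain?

The mutations, like the missing polymerase, are trusted to remove all responsiveness. Hours of reporter accumulation could multiply a remainder, as plasmid copies may. We would then dismiss real photoswitching as an artefact.

In human cells, both of these "locked" mutants can switch about twentyfold overnight, compared with about 150-fold for wild type. Laboratories' experiences differ, so in fly cells we can only suspect it, and must check.

Expose the activator lacking AsLOV2 to the same light. If it is unaffected, residual switching is the likely explanation. For the dark-state control, turn first to Q513L, which can eliminate the response. Subtract autofluorescence, and require both a dark/light ratio near one and output resembling the parent's in darkness.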